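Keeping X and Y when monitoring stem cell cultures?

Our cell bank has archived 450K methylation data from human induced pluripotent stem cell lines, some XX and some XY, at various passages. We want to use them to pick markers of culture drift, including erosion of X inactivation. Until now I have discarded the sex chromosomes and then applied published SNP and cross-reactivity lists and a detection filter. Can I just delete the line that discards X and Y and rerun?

Count the X entries in your SNP list before rerunning, and replace the list for X if there are none. Coverage is uneven: the Chen 2013 polymorphic list contains nothing on X or Y, while the cross-reactive list from that paper covers both. Your log could show heavy filtering overall while donor variants remain on X, looking like methylation differences between lines.

Leave your autosomal filtering alone and work in this order.

1. Merge each candidate list with the manifest by probe ID, remove duplicates and tally by chromosome. This matters most, because you cannot get the X figure from the overall percentage. An empty X tally signals missing coverage, whereas fewer than ten on Y is normal.

2. Adopt a recent annotation with confirmed X entries, ideally covering each probe's final five bases and extension site. For minor allele frequencies over 1%, budget for roughly 150–180 X probes. Lists define polymorphism differently, so the number truly affected is uncertain. For donors from underrepresented populations, look for genetic artifacts in the fluorescence intensities too.

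3. Tally the cross-reactive list independently. It should flag about 800–1,300 X and 115–175 Y probes.

4. Judge Y detection p-values and variability using only lines that carry a Y. XX lines give background, which can make most good Y probes fail. There is no need to split lines for bead counts or X detection.

5. For promoter markers of erosion, consider leaving out repeats and cancer-testis genes, whose promoters tend to be methylated on active and inactive copies alike. Confirm that candidates in remaining repeats or the X-transposed region align uniquely.

6. Keep a per-chromosome loss table for every filter, and investigate surprising zeros or almost complete losses. Record reference versions, frequency cutoffs and numbers removed. If you keep a list without X entries, state that X was not filtered for polymorphisms.

Redo the counts if you move to EPIC or a newer annotation.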